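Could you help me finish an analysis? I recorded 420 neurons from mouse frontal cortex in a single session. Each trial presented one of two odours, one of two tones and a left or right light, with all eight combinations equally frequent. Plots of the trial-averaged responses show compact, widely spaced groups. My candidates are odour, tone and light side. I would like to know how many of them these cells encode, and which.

Choosing the best cluster-to-variable match tends to undercount when correlated candidates or pooled sessions blur clusters together. Your balanced, single-session design makes the candidates uncorrelated and removes between-session drift, so go ahead with the maximum.

Centre and unit-normalise responses and candidates, add mirrored responses, and run spherical k-means across cluster counts. For each candidate subset, assign responses to the nearest signed variable by cosine similarity. Compute adjusted mutual information between the two partitions, and report the highest-scoring subset and its size, with the usual jackknife for stability.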